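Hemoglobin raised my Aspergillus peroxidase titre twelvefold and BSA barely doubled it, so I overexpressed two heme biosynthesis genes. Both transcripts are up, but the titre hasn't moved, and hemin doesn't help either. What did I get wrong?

Probably the assumption that hemoglobin was working as a heme source. Hemin should have reproduced at least part of that effect, and BSA is a misleading control on its own. For manganese peroxidase in A. niger, heme-free soy protein or skim milk can match hemoglobin where BSA does little, so your host may already make enough heme. This doesn't hold in every system, so test it in yours. Your transcripts also don't show that the cells make more heme. I'd consider these explanations, in this order:

1. Hemoglobin acts as a protein, perhaps protecting the enzyme from proteolysis, or changing pH and morphology. Try 5 g/L soy protein or 7.5 g/L skim milk, from 50 g/L stocks autoclaved for 15 minutes. To test protection, incubate active enzyme overnight in spent medium from unsupplemented cultures, with and without protein or inhibitors (pepstatin plus PMSF). If activity is lost and these rescue it, compare buffering at pH 4.5 and 6, harvest earlier and move to a protease-deficient host, such as a prtT deletion. Keep supplementing even then.

2. Heme is limiting, but neither intervention delivered it. Hemin aggregates in acidic medium, so dissolve it fresh in dilute NaOH and try 50 to 500 mg/L in buffered cultures. Overexpression can just move the bottleneck to a later step or to iron supply. Red fluorescence of mycelial extracts under UV suggests accumulating porphyrins, in which case try extra iron before any more cloning.

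3. Hemoglobin is supplying iron. If so, an equivalent amount of ferrous sulfate will substitute cheaply.

4. Some of the gain is assay background, because hemoglobin itself has peroxidase activity. Check the untransformed host grown with hemoglobin. This is the easiest to exclude, so do it first if you haven't.

One flask experiment will separate most of these. Compare no addition, filter-sterilized hemoglobin, soy, skim milk, fresh hemin, soy plus hemin, and iron, in triplicate and matched for protein or iron content. Include 5 g/L casamino acids throughout to help exclude simple feeding. Measure activity, pH and biomass daily for four days, and run a Western blot if you can. If soy or milk matches hemoglobin, added heme is unnecessary, while a need for both protein and hemin suggests heme delivery. More activity per unit of enzyme protein means better heme loading.

If it stays ambiguous, keep producing with hemoglobin. A twelvefold gain is worth having even without its mechanism.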